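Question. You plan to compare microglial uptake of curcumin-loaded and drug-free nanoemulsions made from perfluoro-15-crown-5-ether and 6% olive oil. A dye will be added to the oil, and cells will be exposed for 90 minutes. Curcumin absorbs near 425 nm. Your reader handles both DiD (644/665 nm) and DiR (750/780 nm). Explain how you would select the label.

Model answer. Absorption of the dye's light by curcumin is the obvious concern, but the wavelengths given exclude it. More important is that treatment and reporter are confined together. A treatment that alters signal generation appears to alter the process reported. Anti-androgens, for example, can make prostate cancer cells seem more numerous, apparently because each converts more viability dye. Here, a drug that made each droplet fainter would seem to inhibit uptake.

Curcumin does this to DiD despite their spectral separation, by an unknown mechanism, whereas DiR is essentially unaffected. I would therefore favour DiR, but verify it, as the evidence is slight. For each dye, I would prepare emulsions differing only in curcumin and read triplicate dilutions to 1:16. I would accept a dye if (loaded − blank)/(drug-free − blank) equalled 1 within batch variation, and otherwise calibrate each emulsion separately.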